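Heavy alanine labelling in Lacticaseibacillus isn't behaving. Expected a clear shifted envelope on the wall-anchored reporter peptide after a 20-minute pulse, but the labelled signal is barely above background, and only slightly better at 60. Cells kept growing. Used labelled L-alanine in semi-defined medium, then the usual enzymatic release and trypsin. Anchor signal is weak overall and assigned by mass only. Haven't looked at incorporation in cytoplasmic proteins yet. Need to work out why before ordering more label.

My best bet is that unlabelled alanine is swamping your label. Before ordering more, digest the cytoplasmic fraction from your 60-minute sample, if you kept it, and inspect alanine-containing peptides from EF-Tu or GAPDH. Poor labelling there points to the first cause below, while good labelling points to the other two.

1. The label is diluted or lost. Yeast extract and peptone supply free and peptide-bound alanine, and cells can make their own. Check your isotope too, since transamination removes nitrogen-15 and racemisation exchanges alpha deuterium. Wash cells into prewarmed defined medium with labelled alanine, ideally carbon-13, replacing the light form. Start around 2 mM, after confirming growth with unlabelled alanine.

2. Old reporter dominates the signal. With a two-hour doubling time, only about 11% of a stable protein is new after 20 minutes, and 29% after 60, even before precursor dilution. Label for one or two doublings in exponential phase, or induce the reporter as you add label, if possible.

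3. The anchor peak is misassigned or too weak. If ordinary reporter peptides label well but the anchor doesn't, confirm it by targeted MS/MS and its absence from a reporter-free strain. Enrich the reporter and use a narrow SIM window covering the whole envelope. Alanine racemase also feeds label into wall D-alanine, so the signal may spread over several small peaks. Less likely, the release enzyme or the cells' own hydrolases may have removed the stem's L-Ala, and its label with it. A tetrapeptide trimmed this way has the same formula as an intact tripeptide, so check in the fragments which end carries the alanine.

For the next attempt, use your remaining label on 5 to 10 mL cultures in current and defined medium. Sample at zero, 60 minutes and two doublings, chill immediately, and compare cytoplasmic, internal reporter and anchor peptides. Record OD so you can calculate the expected new fraction, and scale up only the condition that works.

If alanine still labels poorly in defined medium, heavy leucine or valine is a better way to follow new protein, provided your peptide contains it. Labelled D-alanine is more direct for following the wall stem, although teichoic acids will consume some.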